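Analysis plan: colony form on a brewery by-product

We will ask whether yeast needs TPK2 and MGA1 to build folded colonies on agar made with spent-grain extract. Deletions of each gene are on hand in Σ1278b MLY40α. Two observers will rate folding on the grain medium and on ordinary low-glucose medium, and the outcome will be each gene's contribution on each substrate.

Primary estimates will come from deletions remade in MLY41a, with RIM15 confirmed intact by sequencing, each compared with that parent on the same medium. The existing knockouts will count as double mutants. Their parent's RIM15 nonsense allele (1216G>T) scarcely changes folding alone but strongly enhances these normally weak deletions, so a matched control cannot isolate either gene's contribution.

Mating types will be analyzed separately, because MATα itself slightly reduces folding in this lineage. The interaction is not established on grain medium, so we will check it there using RIM15-repaired derivatives.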